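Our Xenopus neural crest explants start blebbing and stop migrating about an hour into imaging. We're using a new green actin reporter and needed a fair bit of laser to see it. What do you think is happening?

This sounds like phototoxicity, given the strong blue light and the delay before blebbing. The other candidates are too much reporter, which can disturb actin, and deteriorating culture conditions.

One session should separate them. Image one explant as usual, leave another in the same dish unilluminated, and include an uninjected one, checking those two only in brightfield. If just the imaged explant suffers, it's the light. If both labelled explants do, it's the reporter. If all three do, look at the dish.

For light damage, aim to cut the total dose at least fivefold. Try a frame every two to three minutes for migration, with three to five planes near the substrate, and recover signal with 2x2 binning or a wider pinhole. Save fast imaging of protrusions for bursts of a few minutes, and make sure the laser is off between frames.

If the reporter is responsible, inject a twofold dilution series and use the lowest visible dose. For culture problems, hold the stage at about 18 to 21°C, cover the dish, and use fresh Danilchik's medium and freshly coated fibronectin.

Should the reporter be too dim at a safe exposure, switch to a low dose of Lifeact or utrophin's actin-binding domain on a bright red protein, since 561 nm light is gentler. Focusing in brightfield also saves a surprising amount of exposure.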